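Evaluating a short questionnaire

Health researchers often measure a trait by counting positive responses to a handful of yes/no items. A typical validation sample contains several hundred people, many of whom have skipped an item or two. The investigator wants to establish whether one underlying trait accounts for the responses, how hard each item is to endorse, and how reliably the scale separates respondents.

Fit a Rasch model directly to the available responses by marginal maximum likelihood, and obtain scalability H from pairwise tables. Neither requires a full matrix.

Above all, avoid substituting the response judged most probable from person and item information. Doing so turns probabilities into certainties, a distortion that remains when the model is fitted again. Q1, which compares observed with expected counts within score groups, then detects the substitution. When a fifth to a third of responses are absent purely by chance, it can reject a correct model in most samples. Analysing available responses leaves only a modest excess of rejections.

Where imputation is necessary, estimate ability θ and difficulty δ, then sample each missing response with P(yes) = 1/(1 + exp(δ − θ)). Restrict this to people who answered most items, retain everyone else's actual responses, and publish difficulties from the unimputed fit. Draws from other models, such as logistic regressions on the remaining items, may still inflate rejection.

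These expectations rest on limited evidence from short binary scales. Check them by passing simulated Rasch data, with deletions, through your own procedure.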